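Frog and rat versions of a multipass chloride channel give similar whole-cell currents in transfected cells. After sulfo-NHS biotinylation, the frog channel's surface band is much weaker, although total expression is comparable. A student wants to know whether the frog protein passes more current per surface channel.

1. Most people would first divide current by band intensity. What could go wrong?

Inaccessible lysines could hide surface frog channels, inflating their apparent activity.

2. What must be checked?

Each exact construct needs exposed external lysines, and a known surface version must label well above an ER-retained one.

3. What if either fails?

Image tagged channels confocally with a plasma membrane marker. Using fixed thresholds, calculate the share of marker intensity overlapping channel signal, then confirm by blotting isolated plasma membranes against retained controls. This reveals large delivery differences but cannot count channels.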